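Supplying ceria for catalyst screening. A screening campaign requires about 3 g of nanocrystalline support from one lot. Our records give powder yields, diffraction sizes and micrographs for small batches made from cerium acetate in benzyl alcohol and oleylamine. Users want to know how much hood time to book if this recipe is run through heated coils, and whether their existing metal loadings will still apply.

1. Merge 0.05 M precursor (2 mL/min) with water (1.5 mL/min) before heating, because precursor alone clogs the coils and ruins any schedule.
2. Let the water boil in the 120 °C and 180 °C coils, since steam apparently keeps the reacting droplets moving. Fit no back-pressure regulator.
3. Secure the outlet in a shielded, vented receiver in the hood, as it may spit.
4. Allow three to four hours for collection. Weigh timed fractions, because long-term fouling is uncharacterized.
5. Measure surface area before setting loadings, since crystals grow to roughly twice the batch diameter.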